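Dear student,

Magnetic resonance spectroscopy is meant to measure chemicals in living tissue. In mouse lumbar spinal cord, however, the peak conventionally assigned to myo-inositol probably comes mostly from glycine, which resonates at almost the same position.

Mass imaging of young wheat has similar trouble. Scarce cell wall fragments carrying ferulate weigh nearly the same as heavy isotope forms of plentiful acetylated fragments, so a ferulate map can largely show acetylation. In each case, the expected substance gets credit for everything at its position.

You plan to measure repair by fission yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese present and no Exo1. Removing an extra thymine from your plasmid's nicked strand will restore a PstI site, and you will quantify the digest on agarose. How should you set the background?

Your gel bands are those peaks, and broken, unrepaired DNA may be their second occupant. PstI nicks the insertion-free strand of the unrepaired site. With budding yeast proteins, a nearby Mlh1-Pms1 nick opposite then yields "repair" fragments without synthesis. Suspect the same overestimate in your species.

Unlike overlapping spectra, these fragments won't yield to better resolution, so measure the false route separately. Leave out only polymerase, keeping Msh2-Msh6 and everything else. Subtract that tube's percent cleaved, report both values, and check once that its cleavage disappears with endonuclease-dead Mlh1-Pms1.

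Don't subtract a tube without Msh2-Msh6. In budding yeast reactions, that omission can free polymerase δ to restore the site by strand displacement, exaggerating background. For mispair dependence, use your species' counterpart of Msh2-Msh6(F337A), after confirming that it binds mispairs poorly.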